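About once a second, the slow gate of a mutant chloride channel, CLC-0 Y512A, can swing shut, although the mutant is chosen for keeping it open. Anyone timing the channel's other, faster gate may count these closures too, and underestimate how readily that gate opens.

A high-copy plasmid that relies on T7 polymerase is similarly presumed idle in bacteria without it. It can nevertheless deliver protein above native levels, possibly because the host's polymerase reads through. Both systems go on doing what they were supposed to have stopped.

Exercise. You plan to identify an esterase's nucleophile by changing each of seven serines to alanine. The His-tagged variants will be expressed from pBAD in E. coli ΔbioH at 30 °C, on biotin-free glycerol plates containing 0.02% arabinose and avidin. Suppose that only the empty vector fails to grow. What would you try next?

Solution. The screen equates damaged with dead, whereas damage often leaves some function, which abundance makes visible. The catalytic mutant may still turn over occasionally, just as the gate still closes, and induction provides many copies of it. Because a few hundred biotin molecules will support a cell, even a variant without its nucleophile can complement. The right mutant may already be among your seven.

Before making more, restreak them on M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin, omitting arabinose. Score this plate if the wild type grows well and the vector does not. Should the wild type need inducer, use the smallest sufficient dose. A variant that grows only when induced is a strong candidate for the lost nucleophile. Since an unstable protein could behave alike, purify it and compare it with the wild type from 3 to 100 nM.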